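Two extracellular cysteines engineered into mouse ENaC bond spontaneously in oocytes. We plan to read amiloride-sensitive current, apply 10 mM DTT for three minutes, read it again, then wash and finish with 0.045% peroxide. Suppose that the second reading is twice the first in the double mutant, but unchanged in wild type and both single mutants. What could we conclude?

A bond's effect is being inferred from a chemical treatment, and such estimates absorb whatever else the chemical does. In binding assays, for example, an unlabelled competitor can displace a peptide-bearing antibody fragment even from nominally receptor-free cells, exaggerating receptor binding. The corresponding danger in ENaC is that peroxide can inhibit through a single unpaired cysteine, a DTT-resistant loss that comparison with wild type credits to linking.

For that to happen, peroxide must reach the channel before a reading used in the calculation. Here both readings precede it, and the controls show that DTT has no effect without the pair.

The ordinary comparison therefore stands. Divide the double mutant's after-to-before ratio by wild type's, and report that reducing the spontaneous bonds doubles whole-cell current.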